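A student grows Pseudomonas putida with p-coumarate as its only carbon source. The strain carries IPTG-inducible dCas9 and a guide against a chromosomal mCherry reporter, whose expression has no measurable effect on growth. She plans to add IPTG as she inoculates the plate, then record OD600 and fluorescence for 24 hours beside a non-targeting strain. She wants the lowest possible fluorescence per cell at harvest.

**1. When can inducing at inoculation weaken a CRISPRi phenotype?**

This can happen when the target is needed to use the sole carbon source. Inducing in early exponential phase, with over three doublings left, may then slow growth more, possibly because weakly repressed cells have less chance to take over.

**2. Does that apply here?**

No. Silencing mCherry leaves growth unchanged, so weakly repressed cells gain no advantage.

**3. What should she do?**

She should add IPTG at inoculation as planned, which allows the most divisions for diluting existing mCherry.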